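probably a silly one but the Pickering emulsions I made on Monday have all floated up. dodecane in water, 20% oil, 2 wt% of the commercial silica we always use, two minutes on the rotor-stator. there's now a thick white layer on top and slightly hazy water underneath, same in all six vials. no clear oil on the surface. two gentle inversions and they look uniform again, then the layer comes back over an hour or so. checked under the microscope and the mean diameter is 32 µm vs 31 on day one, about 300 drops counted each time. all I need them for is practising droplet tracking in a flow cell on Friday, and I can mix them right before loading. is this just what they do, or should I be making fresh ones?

This is just what they do, and there's no need to make fresh ones. The emulsions have creamed, because dodecane is much less dense than water. A lone 30 µm drop rises at roughly 0.1 mm per second, and crowding slows that down, so a layer forming over an hour or so is reasonable.

Coalescence would show up as growing drops or clear oil on top, and you have neither. The difference between 31 and 32 µm is about what you'd expect from sampling 300 drops, and the easy redispersion shows they aren't stuck together. The haze underneath is most likely spare silica and a few tiny droplets.

Keep the vials capped at room temperature. On Friday, the main nuisance will be that same creaming inside your equipment, so I'd do the following:

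1. Invert gently just before sampling. Avoid vortexing or sonicating, which can add bubbles or change the drop sizes.
2. Dilute to about 0.5 to 1% oil, since drops at 20% overlap too much to track. One part emulsion in 20 to 40 is a good start, using water with the same pH and salt as the original.
3. Prefill the cell with that water to clear the bubbles, and use a channel several drop diameters deep, ideally 200 µm or more, to avoid clogging.
4. Keep the tubing short and load a little at a time, remixing between runs, as drops will rise in the syringe within minutes.
5. Look for them near the top wall, where they'll gather within seconds in a shallow cell. They will move more slowly there than the flow in the middle of the channel.
6. Set the frame rate so each drop moves less than about its radius between frames, which makes linking tracks easy.

If they reach the ceiling too quickly for useful practice, dilute into about 50% glycerol instead, which slows the rise roughly three to fourfold.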